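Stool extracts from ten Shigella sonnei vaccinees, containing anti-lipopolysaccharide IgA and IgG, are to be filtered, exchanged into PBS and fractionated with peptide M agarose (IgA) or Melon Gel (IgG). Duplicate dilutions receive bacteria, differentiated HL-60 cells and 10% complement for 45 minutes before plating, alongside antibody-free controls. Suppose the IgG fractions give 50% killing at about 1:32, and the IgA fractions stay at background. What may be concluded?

Peptide M captures IgA, which is then eluted, whereas Melon Gel retains most other proteins and lets IgG flow through. Neither separation is perfect, so it is worth asking whether carryover could produce this pattern. Stray IgG in the IgA fraction would add killing, yet that fraction has none to explain. Stray IgA in the IgG fraction could account for the titre only if a small residue killed well at 1:32 while the IgA-enriched fraction failed even at its strongest dilution. Carryover therefore does not threaten the assignment.

We may conclude that the vaccinees' stool contains IgG that supports killing of S. sonnei in the presence of phagocytes and complement, with a 50% titre of about 32, while the recovered IgA has no detectable activity under these conditions. This fits the ability of IgG to activate the classical complement pathway and engage Fc gamma receptors. IgA may still protect in the gut by agglutinating bacteria or keeping them from the epithelium, which this assay does not measure.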